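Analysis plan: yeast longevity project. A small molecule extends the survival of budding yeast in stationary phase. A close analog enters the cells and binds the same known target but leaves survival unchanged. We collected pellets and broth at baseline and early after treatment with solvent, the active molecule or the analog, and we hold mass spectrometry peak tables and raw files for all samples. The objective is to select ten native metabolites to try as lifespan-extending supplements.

Sorting by fold increase in pellets is the natural first move, but it rewards responses irrelevant to survival and misses compounds depleted by export. We will therefore retain significant changes in either direction. Following ANOVA and Tukey's test, first priority goes to metabolites for which active treatment differs from both controls while the analog resembles solvent. Each candidate will be reintegrated in raw broth data without a threshold, since dilution hides released compounds. A rise there earns promotion, while absence excludes nothing. This ranking has little validation, so supplementation across doses will decide.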